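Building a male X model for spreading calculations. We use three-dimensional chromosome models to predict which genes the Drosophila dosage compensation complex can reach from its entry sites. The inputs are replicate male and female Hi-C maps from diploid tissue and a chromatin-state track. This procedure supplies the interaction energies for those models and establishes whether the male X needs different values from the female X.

The usual approach fits one chain to female data, then adjusts its energies until it matches males. This writes the loss of homolog pairing into the chromatin energies and can distort predicted reach. A lone chain is expected to show slower contact decay with no energy change, apparently because it is more flexible.

1. Subsample raw cis counts to matching regional coverage, then balance per chromosome with the first two diagonals masked. Depth is now controlled, although pairing is not.
2. Regress log median contact on log separation, beginning with 25 kb bins and 50–375 kb and keeping to the linear portion. Check the male X against female X and autosomal variation, across replicates and normalizations, to avoid fitting noise.
3. Set up self-avoiding, semiflexible copolymers with one state label per 10 kb bead. Use 105 nm beads, 1.5 kT stiffness, −0.1 kT between like states and 0.009 bp/nm³ as a common starting point.
4. Represent females with two adjacent chains, since their data come from paired chromosomes. Without your own estimates, tether about 100% of active beads, 75% of Polycomb beads and 50% of the rest. Phased female reads also reflect paired folding, so they cannot calibrate a lone chain.
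5. Freeze all energies and labels, start the copies apart without tethers, and simulate again. This step matters most, because only new dynamics let contacts redistribute. Erasing the partner's contacts would shift the slope the opposite way.
6. From a few hundred trajectories per condition, record contacts within 160 nm and fit slopes overall and by state, as for the measurements. A shift extending to inactive chromatin is compatible with unpairing.
7. Consider male-specific energies only for reproducible differences left over, and calculate spreading with and without them. The baseline has support from just one model, whose flexibility explanation is unmeasured and which only partly captures scattered strong male contacts. Verify important predicted contacts by FISH.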